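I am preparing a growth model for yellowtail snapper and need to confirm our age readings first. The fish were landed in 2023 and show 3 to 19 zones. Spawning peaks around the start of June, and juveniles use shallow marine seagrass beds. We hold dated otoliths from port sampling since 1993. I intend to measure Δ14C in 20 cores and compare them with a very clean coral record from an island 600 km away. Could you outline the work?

Build a reference from your port samples first. That coral could sit above or below your fish, and neither its smoothness nor its setting tells you which. If it sits high, undercounted fish will match it while correctly aged fish fall beneath it.

1. Select 25 to 30 otoliths from several sites, covering 1993 to 2023. Use age-0 otoliths whole. From adults, mill about 0.2 mm deep along the ridges beside the sulcus to collect the newest material.

2. Measure Δ14C and date each sample to the middle of the period in which it formed. Fit a regression with 95% prediction intervals. A total width of around 13‰ is a realistic aim.

3. Compare its slope and height with the coral over the same years. For cores matching the coral, estimated age − true age ≈ −(coral Δ14C − local Δ14C) / |slope|. With a fall of 2.3‰ per year, just 5‰ of excess hides about two missing years. Use your own line for the test. If any reference otoliths come from another species, confirm that known-age yellowtail juveniles fall inside the intervals.

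4. Free each adult core by milling a channel around it and cleaning the channel before extraction.

5. Calculate its date as capture year − zone count + spawning fraction + half the period sampled, in years. A 12-zone fish whose core covers six months dates to 2023 − 12 + 0.42 + 0.25 = 2011.67.

6. Total the squared core residuals from your line, then recalculate after adding and subtracting one, two and three years from every age. The smallest total should occur with no shift. If adding years improves it, your readings are too low. Close totals may leave a one-year error undecided.

Make sure the reference sites share water with the seagrass nurseries, since depleted nursery water makes correct ages look too high. Evidence for this approach covers only a few shallow-reef species in one region, to about age 20, so your local measurements matter.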